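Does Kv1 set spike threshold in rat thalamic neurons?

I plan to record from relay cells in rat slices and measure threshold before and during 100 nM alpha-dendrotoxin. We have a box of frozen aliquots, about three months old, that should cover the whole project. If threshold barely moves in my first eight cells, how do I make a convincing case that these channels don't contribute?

Most people would add cells, but weak toxin would bias every one of them. In mouse cerebellar slice work, frozen dendrotoxin appears to fade over weeks despite recommended preparation. Normal threshold shifts in the deep nuclei average just 1.5 to 4 mV, so a reduced one is easily missed. Your thalamic shift may differ, but a null from that box would be inconclusive without a positive control or a fresh repeat. Compare averaged spikes within each cell at matched interspike voltage, dissolve new toxin, and schedule the recordings within about four weeks.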